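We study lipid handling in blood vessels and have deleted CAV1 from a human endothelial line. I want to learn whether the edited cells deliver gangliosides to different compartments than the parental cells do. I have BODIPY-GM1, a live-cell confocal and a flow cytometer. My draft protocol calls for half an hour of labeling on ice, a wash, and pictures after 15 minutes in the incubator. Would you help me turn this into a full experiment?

Make your draft the control, in which both lines should agree, and build the main experiment around prolonged loading. Caveolae internalize slowly, so other routes probably dominate a brief pulse and can conceal a sorting defect. Waiting longer after the wash adds no lipid.

Start with 5 µM albumin-complexed BODIPY-GM1, present throughout 3 hours at 37 °C. Wash and chase for 1 hour at that temperature, adding 20 nM LysoTracker Deep Red shortly before live imaging. After background subtraction, score the fraction of each cell's BODIPY signal lying within LysoTracker-positive structures. Measure retention on the cytometer, and include an ice-only sample to compare labeling. Missorting would appear as a depleted perinuclear pool, bright lysosomal puncta and greater retention.

These conditions come from immortalized mouse fibroblasts, and results vary between labs, so test whether they transfer to endothelium. Vary concentration at a fixed time, then time at a fixed concentration, because the minimum effective exposure is unknown. Confirm any divergence with several clones and restored CAV1, and limit your claim to cells under lipid excess.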